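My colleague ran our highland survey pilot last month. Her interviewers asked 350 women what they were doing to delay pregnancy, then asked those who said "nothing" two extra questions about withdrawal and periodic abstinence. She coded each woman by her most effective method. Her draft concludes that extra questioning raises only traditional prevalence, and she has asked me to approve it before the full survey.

Her design gave modern use almost no chance to rise. Women also leave modern methods unmentioned, and asking by name can sometimes double implant and injectable reports.

She should repeat the pilot, describing and asking about every unvolunteered method with all women for the past month, then compare weighted prevalence before and after. Under her coding, I would expect modern methods to gain more. She should also count every method used, where modern gains can still rival traditional ones. Experience elsewhere is mixed, so she should check each site before drawing conclusions.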